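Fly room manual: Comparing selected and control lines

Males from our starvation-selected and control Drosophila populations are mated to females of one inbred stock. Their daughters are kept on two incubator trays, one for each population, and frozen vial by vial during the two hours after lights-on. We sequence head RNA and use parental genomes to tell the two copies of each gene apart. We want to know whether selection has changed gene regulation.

Separate trays invite freezing one population first, just when light and the clock are changing transcription. The inbred allele cannot control for this, because its partner may respond differently.

1. Rearrange vials into selected-control pairs in randomised blocks, and freeze each pair together, so both populations span the session. Working faster is insufficient.
2. Log sequence, time, handler and shelf position, as these cannot be reconstructed later.
3. Assign reads using phased parental SNPs and discard those failing allele-swapped remapping, since mapping bias distorts ratios.
4. Chart population against freezing sequence. Sessions run tray by tray are confounded and must be repeated, even without visible trends, because nothing reliably distinguishes timing from population.
5. For mixed sessions, model log2(paternal/maternal reads) on population, block, handler and a cubic of sequence per handler. Use precision weights because sparse counts are noisy, and a simpler curve for small sessions.
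6. Present gene totals for sequence and population, with adjusted and unadjusted effects. In outdoor plants, timing can affect more genes than population. Incubators may lessen this, so check each session.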